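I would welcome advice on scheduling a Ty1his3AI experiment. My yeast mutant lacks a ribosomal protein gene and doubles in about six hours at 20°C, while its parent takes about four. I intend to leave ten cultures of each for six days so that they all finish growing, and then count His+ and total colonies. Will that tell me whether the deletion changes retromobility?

Harvest much earlier. Stationary phase can cut apparent rates roughly sixfold, and the strains need not suffer equally.

Dilute 30°C starters to 5,000 cells/mL, grow them at 20°C, and collect each at a measured 10⁷ cells/mL, provided growth curves show that this is still exponential. Both then complete about eleven doublings, taking approximately 44 hours for the parent and 66 for the mutant, plus lag. Plate immediately on selective and rich media, because outgrowth erodes the His+ fraction. The bias may depend on background, so confirm any difference at a second density.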